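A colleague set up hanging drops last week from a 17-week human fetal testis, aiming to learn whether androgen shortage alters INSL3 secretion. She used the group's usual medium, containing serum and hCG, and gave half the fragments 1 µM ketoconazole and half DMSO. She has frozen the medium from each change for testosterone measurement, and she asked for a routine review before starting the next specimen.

Take hCG out of the shared medium, and give it at 1 IU/mL only to a separate responsiveness arm. Its stimulation can hide ketoconazole's partial block, so your treated fragments may never become deficient. At 17 weeks, unstimulated tissue still makes enough testosterone to show inhibition if you pool each fragment's 48-hour collections over 14 days. Confirm a drop against that fetus's DMSO controls before interpreting INSL3. Not every lab sees this interference, so test both treatments with and without hCG on the next specimen.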